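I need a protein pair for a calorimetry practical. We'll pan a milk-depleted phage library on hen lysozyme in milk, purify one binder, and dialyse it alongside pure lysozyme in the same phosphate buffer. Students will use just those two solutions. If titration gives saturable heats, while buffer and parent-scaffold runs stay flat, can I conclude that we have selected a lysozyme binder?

Buffer mismatch is the standard calorimetry worry, and your shared dialysis deals with it. I also notice that your blocker contains a relative of the target, and depletion can leave clones that recognise both. Yours might bind milk's α-lactalbumin as tightly as lysozyme.

To mislead you, though, that would need either α-lactalbumin in the measurement or a claim of selectivity. Your cell and syringe hold two purified proteins, and you are asking only whether they associate. A clone with a second partner still binds the first.

So yes, the conclusion would hold. Subtract the dilution heats, fit the curve as usual, and use the pair in your practical.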